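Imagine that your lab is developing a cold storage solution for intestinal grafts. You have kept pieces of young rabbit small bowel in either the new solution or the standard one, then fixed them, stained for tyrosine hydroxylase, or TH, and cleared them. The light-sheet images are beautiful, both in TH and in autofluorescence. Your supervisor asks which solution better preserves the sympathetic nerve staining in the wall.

Build a 3D surface model of every piece from both channels, and turn it over to see whether the outer muscle is still there. Do this with the labels hidden, before you measure anything. You are looking for a shallow step, like the edge of missing wallpaper, where muscle stops and submucosa shows through. Giving the layers different colors makes it easier to spot.

Why bother, when you could just outline an untorn stretch? Because muscle can lift off so cleanly that you see nothing at the bench and almost nothing in a micrograph. The myenteric plexus goes with it. You lose total signal, you lose fiber length, and your mean probably drops. You could end up blaming a storage solution for what your forceps did.

So switch on TH and find both plexuses, myenteric and submucosal. Go to the slices if you are unsure. Keep only the wall where both are complete, and set a piece aside if it has none. What if the layers are all there but look dim? Keep that wall, because fading may be the very storage effect you want to detect.

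Now leave TH on and find the brilliant cables coming from the mesentery. Some hug the wall, where an autofluorescence outline would capture them and inflate your mean. Follow them in from outside and cut them out. Don't threshold them away, or you may lose plexus too.

Next, take out the lumen and mucosa. Lay your mask over the original TH channel, add up the intensity, and divide by the mask's volume.

Look at that mask once more in 3D, and ask whether one solution needed more trimming. The reasoning comes from newborn mice and neither bias has been sized, so try your comparison without trimming and with slightly different cuts. Use matching bowel positions processed together. And before you say that more fibers survived, measure their length in that region, since brightness also depends on enzyme content.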